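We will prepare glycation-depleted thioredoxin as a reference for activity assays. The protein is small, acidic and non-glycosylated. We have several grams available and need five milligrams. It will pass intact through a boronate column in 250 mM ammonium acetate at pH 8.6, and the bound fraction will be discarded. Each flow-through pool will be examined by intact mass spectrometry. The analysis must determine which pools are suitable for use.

Binding to boronate does not by itself establish that a protein is glycated. With at least one small acidic protein lacking glycans, unstressed material gives a large bound peak at 250 mM, likely from nonspecific retention. When that peak is to be reported as glycation for a similar protein, the starting point is 100 mM ammonium acetate without magnesium, elution with 400 mM sorbitol, and an unstressed control.

In this study, no result depends on the bound peak. We keep only the flow-through and assess it directly by mass. Any extra retention would cost some unglycated thioredoxin, which we can easily spare, so a buffer comparison would not change the analysis.

For each pool, we will confirm the expected intact mass, inspect the spectrum for +162 Da adducts and measure the protein recovered. Pools with detectable adducts will be passed through regenerated resin and examined again. Column losses will be recorded simply as yield.

We will use the standard 250 mM buffer and accept pools without detectable glycation until we have five milligrams.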